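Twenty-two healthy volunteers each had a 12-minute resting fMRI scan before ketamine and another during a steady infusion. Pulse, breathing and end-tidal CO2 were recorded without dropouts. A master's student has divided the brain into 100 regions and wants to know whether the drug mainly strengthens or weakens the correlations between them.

**1. Is regressing out motion and these recordings enough?**

No. Ketamine alters physiology, and spatially structured artefacts can survive even excellent recordings, resembling extra connectivity. Physiological or tissue regression can give mostly increases where removing independent component analysis (ICA) noise gives mostly decreases.

**2. What should the student run?**

She should run spatial ICA on each scan and inspect the noise labels in both states. Her main model jointly removes noise components, physiological regressors and 24 motion terms. She then tries ICA alone, physiology alone, and white matter plus cerebrospinal fluid alone, always retaining motion terms. For each, she tests atanh(r_drug) − atanh(r_baseline) with false discovery rate correction and compares directions.

**3. Could a reversal simply reflect having more regressors?**

To check, she randomises each ICA and physiological regressor's Fourier phases until it correlates with its original at |r| < 0.1, then adds these surrogates to the tissue model. If increases persist, regressor count is not the explanation. She favours ICA but reports every pipeline, because ICA can also remove neural signal.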